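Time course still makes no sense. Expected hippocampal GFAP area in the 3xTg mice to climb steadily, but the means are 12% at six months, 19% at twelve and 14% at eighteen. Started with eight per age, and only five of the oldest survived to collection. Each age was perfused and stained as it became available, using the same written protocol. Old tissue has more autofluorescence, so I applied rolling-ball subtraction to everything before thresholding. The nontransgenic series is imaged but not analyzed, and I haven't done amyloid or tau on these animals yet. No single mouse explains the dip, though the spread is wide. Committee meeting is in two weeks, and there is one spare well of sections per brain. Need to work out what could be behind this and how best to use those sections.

My best bet is staining batch, since it's completely confounded with age. In order, check:

1. Batch. Inspect the nontransgenic series now; a matching dip suggests processing.
2. Analysis. A small rolling ball can erase clustered astrocytes, and autofluorescence can shift automatic thresholds. Overlay masks on raw images and retry with a radius exceeding the largest clusters.
3. Survival and sampling. The three lost mice may have been the worst affected, and five variable survivors may not differ from twelve months. Check confidence intervals and sex balance.
4. Redistribution. GFAP can cluster near plaques while falling elsewhere, lowering total area. This isn't universal, so size-filter the masks to keep clusters and compare clustered and total coverage by subregion.

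Then stain the spares together, all ages and both genotypes at matched levels, for far-red GFAP plus amyloid and phospho-tau, piloting autofluorescence quenching first and including no-primary controls. If the dip vanishes, it was technical. If pathology dips too, present it as a likely cohort or survivor effect. If it persists while plaque-associated clusters grow, suspect redistribution.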